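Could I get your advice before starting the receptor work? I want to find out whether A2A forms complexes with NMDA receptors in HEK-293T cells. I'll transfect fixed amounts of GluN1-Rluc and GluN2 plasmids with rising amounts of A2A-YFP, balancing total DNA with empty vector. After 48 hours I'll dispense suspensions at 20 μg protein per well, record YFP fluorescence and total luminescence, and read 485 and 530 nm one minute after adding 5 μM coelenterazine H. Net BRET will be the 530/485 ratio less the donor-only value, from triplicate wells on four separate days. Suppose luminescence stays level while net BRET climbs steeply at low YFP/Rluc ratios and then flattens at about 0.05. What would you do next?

My first thought is whether crowding could produce this curve, since overexpressed membrane proteins can transfer energy just by passing close to each other. With donor held constant, though, that bystander signal should rise roughly in proportion to acceptor density over the usual range. To flatten early, it would need either extreme crowding or an acceptor density that stopped rising. Extreme crowding fits poorly with a steep rise at low YFP levels, and because the horizontal axis uses measured fluorescence, a ceiling on expression would bunch the points together instead of drawing out a plateau. Level luminescence also removes a familiar source of false saturation, in which falling donor expression inflates the YFP/Rluc ratio. So I think random collisions are an unlikely main explanation. The modest plateau doesn't trouble me, because its height depends on the distance and orientation of the tags.

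I also wonder about cell health, because functional NMDA receptors can kill HEK cells in medium containing glutamate and glycine. That might cost some yield, but to create this shape the damage would have to change systematically with the A2A dose, and steady luminescence per unit protein argues against that.

I would take the result as good evidence that A2A associates with GluN1-containing complexes in these cells, and carry on. I'd fit a hyperbola to each day's data and report BRETmax and BRET50. Next I'd run the same titration with an unrelated YFP-tagged membrane protein at matched fluorescence and similar localization, expecting a weak, roughly linear signal, and check that untagged A2A competes the BRET down. Since whole-cell BRET includes internal membranes and doesn't establish direct contact, I'd then use surface labelling or proximity ligation to locate the complexes, before testing whether either receptor alters the other's signalling.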